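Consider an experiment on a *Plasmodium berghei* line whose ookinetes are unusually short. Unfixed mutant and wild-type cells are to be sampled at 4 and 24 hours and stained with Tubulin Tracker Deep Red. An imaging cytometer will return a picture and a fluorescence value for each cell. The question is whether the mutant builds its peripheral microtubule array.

Expose both 24-hour samples to 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain.

To see why, note that fluorescence requires both entry and binding. Roughly, signal is proportional to polymer multiplied by access. Access is adequate at 4 hours but approaches zero in intact ookinetes, so even complete arrays look dark. Permeabilization restores access in only some cells. It follows that you should compare patterns among labeled cells, report their fraction, and confirm defects by fixed-cell immunofluorescence. Findings vary between laboratories, so verify the access problem with an untreated aliquot.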